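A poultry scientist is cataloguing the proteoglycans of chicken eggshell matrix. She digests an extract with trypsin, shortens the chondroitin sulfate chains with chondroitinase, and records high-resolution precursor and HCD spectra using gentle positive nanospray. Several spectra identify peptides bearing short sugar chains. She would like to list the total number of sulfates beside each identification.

**Her fragments lack sulfate. Must she repeat the run in negative mode?**

No. HCD strips sulfate extensively, but gentle ionization appears to remove little, and negative mode sequences peptides poorly.

**How does she get the total?**

From the neutral precursor mass, she subtracts the identified peptide, any other modifications or adducts, 993.2809 for the unsaturated hexasaccharide, and 379.1115 per additional disaccharide. She divides the remainder by 79.9568.

**What should she verify?**

Evidence for limited source loss is narrow, so she overlays chromatograms one sulfate apart. Separated peaks support real glycoforms, whereas exact tracking suggests loss.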